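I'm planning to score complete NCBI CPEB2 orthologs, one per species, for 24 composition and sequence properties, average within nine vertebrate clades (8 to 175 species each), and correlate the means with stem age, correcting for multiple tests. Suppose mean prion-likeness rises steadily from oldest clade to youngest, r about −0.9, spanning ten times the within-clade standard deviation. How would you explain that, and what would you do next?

Your clades differ greatly in size, so it is fair to ask whether the small ones could distort the trend. With eight species, the standard error is roughly 0.35 within-clade standard deviations, somewhat more if they are close relatives. Your range is ten standard deviations. Unequal numbers mainly change the precision of each mean, and sampling would have to be extraordinarily unrepresentative to produce that ordered spread.

Shared ancestry matters more for interpretation. An r of −0.9 across nine points gives a nominal p of about 0.001, which survives correction for 24 tests, but related clades are not independent. If your youngest groups are all mammals, a few changes on shared branches could supply much of the correlation. That weakens the p-value without erasing the differences. Also, all living species have evolved for equally long, so stem age here largely describes branching order.

I would also check that the sequences represent comparable isoforms, since a record labelled complete can lack part of the low-complexity N-terminus. To explain a steady gradient with such tight clades, however, the missing portion would have to vary consistently with clade age. That is less likely than real divergence, and an alignment should quickly reveal it.

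The likeliest explanation is a real, lineage-specific change in CPEB2 composition, probably through expansion or substitution in its disordered N-terminal region along the line leading to the younger clades, while the RNA-binding domains stayed conserved. This would not by itself show selection or greater aggregation. Next, align the sequences, confirm equivalent start sites, and locate the residues driving the score. Then reconstruct ancestral values on a dated tree and compare drift with a few discrete shifts, using other CPEB proteins to see whether the pattern is specific. Finally, test representative N-terminal regions for self-assembly.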